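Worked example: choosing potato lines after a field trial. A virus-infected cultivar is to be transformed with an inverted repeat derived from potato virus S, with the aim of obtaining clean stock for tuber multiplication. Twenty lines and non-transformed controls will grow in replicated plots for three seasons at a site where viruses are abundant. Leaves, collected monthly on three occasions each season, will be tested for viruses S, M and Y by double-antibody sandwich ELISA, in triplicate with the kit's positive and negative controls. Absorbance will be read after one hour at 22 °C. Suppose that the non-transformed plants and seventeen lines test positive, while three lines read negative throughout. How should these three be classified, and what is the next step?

Classify the three lines as ELISA-negative candidates for resistance, with freedom from virus still unconfirmed. The next step is to test them by RT-PCR before releasing any tubers for multiplication.

Nine negative samplings, alongside infected controls, are good evidence that these lines accumulate little or no virus. However, the starting cultivar was infected, and an inverted repeat works by directing the degradation of viral RNA. It can hold virus S below the detection limit of ELISA without eliminating it. Triplicate wells and repeated seasons share that limit, so a cured plant and a persistently suppressed infection could give the same readings. The difference matters for seed stock because residual virus can pass into tubers and rebound if silencing weakens.

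The negatives for M and Y also need separate interpretation. Silencing requires closely matching sequence, so protection against the related virus M depends on the fragment used, and protection against the unrelated virus Y is not expected. Those viruses may have been absent from the regenerated shoots, with the plants escaping infection afterwards.

Test leaves and sprouts from several tubers per line for all three viruses. Place the virus S primers outside the transgene fragment, so that its transcript cannot give a false positive, and include infected material and a plant RNA control. Multiply the lines that remain negative under insect-proof conditions, and use controlled inoculation if you also want to claim resistance.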